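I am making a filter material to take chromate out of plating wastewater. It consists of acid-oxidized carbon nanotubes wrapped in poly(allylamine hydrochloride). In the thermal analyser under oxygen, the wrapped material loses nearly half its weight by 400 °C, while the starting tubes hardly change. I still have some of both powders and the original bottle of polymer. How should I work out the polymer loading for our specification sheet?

Measure the loading by CHN elemental analysis. Submit thoroughly washed, dried product, the starting tubes and that same hydrochloride salt. From their nitrogen mass percentages, calculate polymer wt% = 100 × (N_product − N_tubes)/(N_polymer − N_tubes), provided the nitrogen gain clearly exceeds replicate scatter.

Polyamine-coated tubes can apparently burn together with their wrapping, even where bare ones are stable. Weight loss could therefore double or triple your apparent loading despite blank subtraction. The evidence covers only a few related coatings, so check yours: a corrected loss well above the nitrogen result suggests early burning.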